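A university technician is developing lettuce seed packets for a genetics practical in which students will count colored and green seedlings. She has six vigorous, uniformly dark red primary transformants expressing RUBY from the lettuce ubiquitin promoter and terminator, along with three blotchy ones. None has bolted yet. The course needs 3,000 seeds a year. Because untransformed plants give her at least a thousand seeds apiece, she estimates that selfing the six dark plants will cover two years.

**Question 1. What harvest should she actually budget for?**

She should allow about 0–50 seeds per dark plant, or at most around 300 altogether, with some plants giving none. Color is a better warning than vigor or pollen appearance. Such plants may make yellow pollen yet fail as fathers, while accepting wild-type pollen, which points to male sterility. The cost of making pigment is a possible but unproven cause. The estimate has a narrow basis, so she should check survival and filled seed in her cultivar.

**Question 2. How can she preserve the lines and supply the course?**

She should sow several staggered batches of wild type to flower alongside them. Beginning with the earliest flowers, she wipes wild-type pollen over the dark plants' stigmas, tags those heads and harvests about two weeks afterward, leaving other heads to self. She also keeps the blotchy plants, which are usually fertile and can have uniformly red offspring.

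Crossing provides only tens of progeny per line. For an annual supply, she should make new lines with the weaker Arabidopsis ubiquitin 10 promoter and pea RBCS terminator, avoiding the silencing-prone 35S promoter. She should raise at least double the lines required and count filled seed before scheduling classes.

**Question 3. What must she verify before filling packets?**

She needs each line's segregation pattern. With k unlinked insertions, the colored share should be 1 − (1/2)^k from crossing or 1 − (1/4)^k from selfing. Some 40–50 crossed seedlings distinguish one locus, at 50%, from two, at 75%. Pink seedlings count as carriers, blotchy ones are recorded separately as likely silencing, and surplus greens call for genotyping.

Any supposed homozygous parent needs a progeny test. If a single insertion is harmless, n red selfed offspring will include no homozygote with probability (2/3)^n. The strong lines may have to be kept as hemizygotes.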